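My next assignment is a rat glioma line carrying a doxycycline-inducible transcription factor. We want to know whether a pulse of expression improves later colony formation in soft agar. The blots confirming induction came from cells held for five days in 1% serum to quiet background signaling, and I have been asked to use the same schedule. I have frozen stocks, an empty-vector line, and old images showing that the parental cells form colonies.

Those old images do not tell me what the cells can do after five days in 1% serum. Such a preculture may suppress colony formation even when both agar layers contain 10%. Comparing only with low-serum controls could then overstate what the factor adds, while comparing only with routine cultures could conceal a real effect. I need both baselines.

I know of little evidence on how general this is. My pilot will therefore use uninduced cells grown in 1% or 10%, then embedded in identical full-serum agar. Similar counts would let me keep the simple matched design. Growth only after 10%, with good viability in both, would indicate suppression. No growth in either would send me back to check the cells and gel.

If serum matters, I will run induced and uninduced arms at both levels, treating the empty-vector line likewise and matching any attachment or recovery periods. After 10 to 20 days, I will calculate colonies per viable cell plated and subtract uninduced from induced at each level. An advantage confined to 1% will be reported with that condition attached.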